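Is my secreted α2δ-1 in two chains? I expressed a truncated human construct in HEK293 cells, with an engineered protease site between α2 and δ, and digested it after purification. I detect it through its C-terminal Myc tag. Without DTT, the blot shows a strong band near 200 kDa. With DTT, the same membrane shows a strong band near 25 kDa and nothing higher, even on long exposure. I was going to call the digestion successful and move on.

Yes, that is the right reading. The doubtful case is when someone sees the large band of soluble α2δ-1 slip from roughly 200 to 180 kDa on a stained gel or an N-terminal tag blot. Mostly uncleaved protein can do that too, so the slip cannot show that anything has come off.

Your Myc tag is on the C-terminus, which means you are watching δ itself. Before reduction it travels with the large species, and afterwards it runs at the size expected for free, tagged δ. Any substantial uncleaved population would have left Myc signal high in the reduced lane. The strong unreduced band on the same membrane also shows that large proteins transferred and that the tag is detectable in them.

Record the preparation as cleaved into disulphide-linked chains, with no uncleaved material detected by blotting. Show the full height of both lanes and avoid quoting an exact percentage, which a blot cannot supply. Then keep your digestion conditions and carry on with the next experiment.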